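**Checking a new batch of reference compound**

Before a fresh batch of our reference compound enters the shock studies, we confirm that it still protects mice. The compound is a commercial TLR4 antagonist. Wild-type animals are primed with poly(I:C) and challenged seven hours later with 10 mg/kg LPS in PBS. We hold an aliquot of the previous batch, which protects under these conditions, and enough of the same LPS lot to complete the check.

1. Keep the routine challenge. A higher dose, sufficient to kill primed *Tlr4*−/− mice, is needed when survival is offered as evidence of caspase-11 inhibition, since TLR4 blockade can also rescue mice at moderate doses. This compound is meant to block TLR4, so that dependence is what makes the check work. More LPS could make a good batch look inactive.

2. Randomize matched mice to vehicle, old batch or new batch, using earlier runs to set group sizes. Vehicle confirms that the challenge worked, and the old batch confirms that rescue was possible that day.

3. Hold the LPS lot, diluent and injection times constant, because each can alter severity.

4. Have a blinded observer score temperature and humane endpoints for four days, so that late deterioration is counted.

5. Compare each batch with vehicle by log-rank test. Accept the new one if it protects and meets the preset margin relative to the old one. If either control fails, the run cannot judge the batch.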